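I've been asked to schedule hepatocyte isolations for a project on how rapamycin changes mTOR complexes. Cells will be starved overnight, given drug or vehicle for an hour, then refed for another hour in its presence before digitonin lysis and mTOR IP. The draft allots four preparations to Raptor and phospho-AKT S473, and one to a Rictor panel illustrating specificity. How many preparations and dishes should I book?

The single panel assumes that its answer is already known. That confidence comes from signaling experiments, although the panel will show physical association. A phosphorylation level is set by competing enzymes and feedback, so it need not track how much of a complex survives extraction.

With one Rictor blot, I could pass off a modest decrease as noise, take comfort from flat phospho-AKT, and wrongly declare the complex untouched. In mouse fibroblasts, two hours of everolimus cuts Rictor recovery along with Raptor while phospho-AKT is preserved. The mechanism isn't known. Rapamycin also recruits FKBP12, so I should suspect this in hepatocytes and budget enough to test it.

I'll book at least four independent preparations and measure both partners, phospho-S6 and phospho-AKT in every one. Each needs starved, refed vehicle and refed drug dishes, making twelve at minimum. Refeeding alone lifts the Rictor signal by roughly 30% in fibroblasts, so the starved dish should help me tell a blocked rise from a loss of existing complexes. I'll analyse each partner per unit of precipitated mTOR against its matched vehicle, and leave the Rictor panel's caption unwritten until then.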